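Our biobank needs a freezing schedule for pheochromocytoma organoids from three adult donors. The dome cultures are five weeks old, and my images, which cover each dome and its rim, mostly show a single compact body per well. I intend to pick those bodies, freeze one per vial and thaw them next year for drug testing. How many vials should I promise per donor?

Promise none until you know what you would be freezing. Each body could be the dense cluster left when a cell network contracts, whereas organoids can emerge well outside the dome from approximately day 14. Observations are still few, so tile-scan your complete wells and base vial numbers on the organoids you find. Meanwhile, search spent medium at every feed. To bank them, retain the medium, wash the surrounding floor and only then dissolve the gel. Label compact bodies as separate material. Recovery after freezing is unproven, so test-thaw an aliquot.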